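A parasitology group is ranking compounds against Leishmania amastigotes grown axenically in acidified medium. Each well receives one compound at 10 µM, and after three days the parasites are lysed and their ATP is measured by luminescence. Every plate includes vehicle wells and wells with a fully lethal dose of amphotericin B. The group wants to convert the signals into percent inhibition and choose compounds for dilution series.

Start from what produces the signal. Living parasites maintain ATP, and dead ones quickly lose it. To a good approximation, a well reads S = B + aL, where B is background, L is the number of living parasites and a is the light from each.

The lethal control gives P = B, and vehicle gives V = B + aL₀. Subtracting removes the background, and dividing removes a:

Inhibition = 100 × (V − S)/(V − P) = 100 × (1 − L/L₀).

An extra term would be needed if damaged parasites kept contributing until something removed them. That happens when malaria hypnozoites are counted inside hepatocytes. Clearance appears to require a healthy host, so a host-toxic dose can leave the count high and hide an active compound. Such wells need retesting at lower doses.

These amastigotes grow without host cells, and their signal falls without any clearance step. The formula therefore stands as derived. Rank the compounds by inhibition, advance the strongest, and confirm them with ordinary dilution series and the routine check for luciferase interference.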